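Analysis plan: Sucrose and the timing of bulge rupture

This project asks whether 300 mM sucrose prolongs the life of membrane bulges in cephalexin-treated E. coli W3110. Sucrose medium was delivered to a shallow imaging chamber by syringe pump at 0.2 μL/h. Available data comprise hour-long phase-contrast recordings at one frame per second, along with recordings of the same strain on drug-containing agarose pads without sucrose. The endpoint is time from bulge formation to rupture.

Comparator. We will collect sucrose-free perfusion runs matched for chamber, pump rate, drug and medium switch. These will be the primary reference. Gentle flow can detach bulges, which cease growing and persist, so a pad reference would confound sucrose with perfusion.

Scoring. Timing will run from a fitted radius of 0.2 μm to rupture. A visible gap or independent movement will define detachment, after which bulge and cell body will be followed separately. Bulges lost from view or intact in the final frame will be censored.

Estimation. We will estimate the cumulative incidence of attached rupture, treating detachment as a competing outcome. Exclusion alone would introduce bias, because longer survival gives more opportunity to detach. Each condition will be reported with its detached fraction and its lifetimes both including and excluding detached bulges, using bootstrap intervals and distribution-free comparisons.

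Limitations. Detachment's contribution to flow-related delay is not established. We will examine the longest-lived bulges for radius plateaus after separation. Should attached control bulges outlive pad bulges, we will review platform differences and repeat at lower flow.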